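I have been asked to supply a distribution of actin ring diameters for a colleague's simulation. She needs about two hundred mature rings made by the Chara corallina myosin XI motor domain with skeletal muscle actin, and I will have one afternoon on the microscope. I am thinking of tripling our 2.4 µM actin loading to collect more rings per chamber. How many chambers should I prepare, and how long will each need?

My schedule depends on the yield of mature rings, and tripling the actin would work against me. Extra actin favours streams. At three times the usual surface density I should expect fewer rings and a wait of about twenty minutes instead of ten, so each chamber would take longer and supply fewer diameters.

I'll stay at 2.4 µM and aim for roughly 15 filaments/µm², checking that by dividing the number of labelled filaments by the field area and the labelled fraction. Each chamber gets actin without ATP, an ATP-free wash, and then ATP. I'll film for 15–20 minutes and measure diameters from minute ten onwards, using rings that rotate in a fixed place, since some early ones fall apart. Persistent streaming will mean less actin in the next chamber.

I must also hold myosin loading constant and tell her its value, because more myosin makes smaller rings. I'll allow twenty minutes of imaging per chamber at the moderate loading, and use the first chamber's ring count to decide how many more to prepare.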